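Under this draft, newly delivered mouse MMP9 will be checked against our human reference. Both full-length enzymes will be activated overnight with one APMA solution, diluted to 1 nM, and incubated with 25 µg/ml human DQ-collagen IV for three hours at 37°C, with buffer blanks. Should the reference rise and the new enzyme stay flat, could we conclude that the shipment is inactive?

Comments: Spoiled APMA would be most people's first thought, but a working reference activated with the same solution argues against it.

The weakness is that the control and the sample come from different species. A control vouches for the substrate only with its own enzyme, so a relative that can't digest that substrate gets mistaken for a faulty batch.

Your supposed outcome is just what healthy mouse MMP9 is expected to give, although the evidence is sparse and the reason unknown. You could reject a good shipment. The two enzymes aren't interchangeable on human DQ-collagen IV, so amend the check as follows.

1. Test both on 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme.
2. Compare blank-corrected slopes per nanomolar enzyme, within the proportional range.
3. If the mouse enzyme cleaves gelatin, attribute its flat collagen trace to that pairing.
4. If it fails on gelatin too, investigate its activation or quality.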